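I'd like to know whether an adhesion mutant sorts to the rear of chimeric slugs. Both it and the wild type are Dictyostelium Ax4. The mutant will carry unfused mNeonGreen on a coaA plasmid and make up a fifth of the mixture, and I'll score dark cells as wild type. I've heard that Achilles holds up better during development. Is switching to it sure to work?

Yes, for keeping the label visible. Unfused Achilles expressed from a coaA plasmid stays bright in Ax4 slugs. Unfused mNeonGreen can remain visible in very few slug cells despite looking fine during growth. In your scoring scheme, every faded mutant would become a wild-type cell, and the apparent sorting pattern would rest on whichever mutants still glowed.

If you have yet to make the line, use Achilles. If you already have the mNeonGreen line, test it before discarding it, as experience with that tag varies from lab to lab. Develop the labeled cells on their own so that unlabeled neighbors cannot explain dark areas. Record growing cells and roughly ten entire slugs at identical settings, and subtract untransformed-cell background. Keep the line if fluorescence persists across the slugs. Otherwise, put Achilles into the same vector.

Then make your one-in-five mixtures, alongside a control of labeled wild type in unlabeled wild type. Measure the labeled fraction from tip to rear, and judge the mutant's sorting against that control.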